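Stain tissue for two malaria species, and you might declare the more frequently labelled one dominant. But a species probe can pass its controls and still miss parasites, possibly because folded RNA blocks access. Its rival's share then swells.

In reptile blood, likewise, primers designed for the parasite *Hepatozoon* can prefer a relative, so a mixed infection yields a clean sequence of the relative alone. Both methods turn unequal detection into apparently unequal abundance.

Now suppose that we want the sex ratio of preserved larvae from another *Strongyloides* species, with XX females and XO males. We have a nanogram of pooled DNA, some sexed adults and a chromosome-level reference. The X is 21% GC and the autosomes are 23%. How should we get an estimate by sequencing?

So little DNA will probably need amplifying, and copying, like probing, can favour some targets. Our two species are now the X and the autosomes. Underdetect the X, and we invent males.

In *S. ratti*, XX larvae can show an X:autosome depth ratio near 0.68, probably because PCR disfavours an X just two points lower in GC. Those females would score as 64% male. Other laboratories' results are mixed, and for our species this is only a suspicion.

So check it. Make replicate libraries from gonad-free tissue of the adult females (their germline can carry extra autosome copies), matching the pool's input, polymerase, cycles, platform and filters. Call their ratio b and the pool's R, and estimate the male fraction as 2(1 − R/b).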